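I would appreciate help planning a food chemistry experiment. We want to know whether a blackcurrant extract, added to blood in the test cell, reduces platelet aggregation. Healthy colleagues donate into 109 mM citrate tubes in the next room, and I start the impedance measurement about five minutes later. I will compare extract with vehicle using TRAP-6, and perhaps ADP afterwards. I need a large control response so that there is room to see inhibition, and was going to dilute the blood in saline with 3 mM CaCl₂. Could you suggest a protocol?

The most important change is to match your diluent to your timing. Calcium strengthens the response of rested citrated blood, but five minutes after the draw it yields roughly 30% less TRAP aggregation than it will at half an hour. Plain saline has reached its full response by then and appears to give more. With your present plan, a rising baseline could also make whichever cell you run first look inhibited.

1. Decide on the delay. If it must be five minutes, use 154 mM NaCl (9.0 g/L) without calcium. If you can wait, I would test at 30–120 minutes in 154 mM NaCl with 3 mM CaCl₂. Avoid the interval between five and 30 minutes, because the crossover point is unknown.
2. For ADP, wait 30 minutes regardless, as early responses are low in both diluents.
3. Consider the tube. Hirudin with saline generally gives the highest responses. If you switch, count platelets in a separate EDTA tube, because they clump in hirudin.
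4. Run a pilot. The evidence is slim, comes from healthy adults and may not hold with inhibitors present. Split blood from several donors and test both diluents in parallel at your working delay and at 30 minutes, with vehicle and with extract. Calculate the mean paired difference between diluents and its confidence interval for each condition and time.
5. For each measurement, combine 300 µL of warm diluent, containing extract or vehicle, with 300 µL of blood. Incubate for three minutes at 37 °C.
6. Add 20 µL of 1 mM TRAP-6, giving 32 µM, and record the area under the curve for six minutes.
7. Run extract and vehicle simultaneously, log the delay and compare them within each donor. Even plain-saline responses fade, by about a tenth at one hour.
8. Validate any cutoff for inhibition with your exact tube, diluent, agonist and delay.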